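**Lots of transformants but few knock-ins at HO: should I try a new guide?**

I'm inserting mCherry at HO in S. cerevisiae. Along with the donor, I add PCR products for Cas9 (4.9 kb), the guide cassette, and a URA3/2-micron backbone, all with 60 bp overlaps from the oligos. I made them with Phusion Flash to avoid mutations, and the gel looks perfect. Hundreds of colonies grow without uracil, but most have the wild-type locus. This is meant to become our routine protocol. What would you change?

Before replacing the guide, find out whether your Cas9 product has both its ends. Even a very accurate polymerase can give long products with incomplete overlaps, and 4,840 bp looks just like 4,900 bp on agarose. Your backbone can circularize without that piece, giving Ura+ colonies that never had Cas9.

Buy a pair of roughly 20-base oligos for each fragment, matching the very first and very last bases of the intended product, tails included. Don't substitute the oligos you already have. They carry the overlaps themselves and would make a truncated product look fine.

Dilute each purified fragment and amplify it with its short pair. Run a tube with no DNA, which should stay blank, and a known good assembled plasmid if you can get one. A band from the plasmid but none from your fragment points to bad ends. No band from either means the PCR needs work. A band from the fragment is a pass, though it proves only that some of the molecules are whole.

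**If a fragment fails, make it with a different enzyme.** I'd try PrimeSTAR GXL on the original template and then rerun the check. Its stated error rate is higher, but an occasional mutation is a smaller problem than a cassette that keeps getting left out. Just sequence any plasmid you save. Try this ahead of padding the oligos or splitting Cas9, and keep Phusion wherever it works.

Once everything passes, use about 50 fmol per plasmid piece (around 160 ng for Cas9) and 500–1000 ng of donor. Compare the proportion of edited colonies with your old preparation, and expect some negatives regardless. Check every plasmid junction in those negatives by PCR, and remake any piece whose flanking junctions are repeatedly absent.

Support for this diagnosis is thin, and the truncation is inferred from PCR, so that side-by-side comparison is worth doing.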